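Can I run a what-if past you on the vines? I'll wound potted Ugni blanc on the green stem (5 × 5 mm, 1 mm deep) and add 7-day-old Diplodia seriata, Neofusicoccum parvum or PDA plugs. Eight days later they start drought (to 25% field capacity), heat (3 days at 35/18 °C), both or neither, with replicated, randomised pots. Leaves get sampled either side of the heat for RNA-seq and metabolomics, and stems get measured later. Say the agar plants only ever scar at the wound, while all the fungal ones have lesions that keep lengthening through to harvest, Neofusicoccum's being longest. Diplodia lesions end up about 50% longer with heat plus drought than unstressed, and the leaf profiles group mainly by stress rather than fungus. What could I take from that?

The obvious reading is that both fungi cause stem lesions, Neofusicoccum is the more aggressive, and heat plus drought makes Diplodia disease worse, while the leaves respond mostly to the abiotic stress.

What could undo that is plugs failing to take, or the fungus dying under stress, leaving you with nominally infected plants that were really just wounded. That could blur the fungal groups in the leaf data. But those plants would scar and stop like your agar controls, whereas every inoculated plant has a lesion that keeps extending to harvest, well past the leaf sampling. The fungi also get eight days to enter the stem before any stress, and three days peaking at 35 °C with cool nights is unlikely to kill them there. Besides, losing Diplodia under stress would shorten its lesions, and yours would be longer.

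So the straightforward reading holds. Both infections established, Neofusicoccum produced the longest lesions, and combined stress increased Diplodia lesion length by about half, assuming that difference stands clear of the variation between pots. Your heat-only and drought-only groups will show whether one stress drives it or both contribute. In the leaves, at those sampling times, heat and water status shape gene expression and metabolism more strongly than a localised stem infection does, and any smaller fungal response is best read from fungus versus agar within each stress treatment.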